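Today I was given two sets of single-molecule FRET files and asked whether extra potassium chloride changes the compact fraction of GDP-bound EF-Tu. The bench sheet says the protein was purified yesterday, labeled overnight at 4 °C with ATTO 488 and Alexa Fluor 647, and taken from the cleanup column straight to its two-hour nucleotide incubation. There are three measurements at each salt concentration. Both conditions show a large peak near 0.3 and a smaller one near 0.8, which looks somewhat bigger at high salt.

Before interpreting the upper peak, I want to know where the sample has been. EF-Tu bearing these dyes can gain a population at efficiency 0.9–1 after freezing and thawing, and that can inflate the apparent compact fraction unpredictably. Had these measurements come from thawed tubes, each tube would need checking against a never-frozen GDP reference.

The bench sheet settles it. The protein went from labeling to cleanup to incubation without being frozen, so I can do the usual analysis.

I will select doubly labeled bursts, apply the standard corrections, and fit two populations to each histogram. The positions agree with the expected 0.28 for open protein and 0.82 for compact protein. My compact fraction is the upper peak's area divided by the total, including its tail above 0.9.

Then I will calculate the mean difference between salt conditions and its uncertainty from the replicates. I can report that as this preparation's result today, and ask for the normal repeat with a second purification before we draw a general conclusion.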